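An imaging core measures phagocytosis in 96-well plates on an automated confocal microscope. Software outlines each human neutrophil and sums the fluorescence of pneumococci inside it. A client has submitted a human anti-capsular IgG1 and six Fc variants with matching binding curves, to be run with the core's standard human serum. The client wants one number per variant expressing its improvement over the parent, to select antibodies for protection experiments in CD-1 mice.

Internal fluorescence arises when bound antibody activates complement, complement coats the bacterium, and a neutrophil engulfs it. The signal therefore depends on antibody and serum together.

Let C(a, s) be the concentration of antibody a giving a fixed uptake in serum s. Then:

Advantage(s) = C(parent, s) / C(variant, s).

Serum cancels only if it affects both antibodies proportionally. But a parent nearly silent in human serum can be active in mouse serum, shrinking the numerator. The human ratio can thus overstate the benefit in mice.

It follows that the plate needs 2.5% CD-1 serum, ordinarily sufficient for human neutrophils, beside 2.5% IgG/IgM-depleted human serum. Titrate twofold from 8 µg/mL. For each serum, include no antibody, irrelevant IgG1, and all candidates with heated serum (56°C, 30 minutes) to establish complement dependence. Calculate both ratios from unnormalized means, reporting lower bounds where the parent falls short.

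Select on the mouse curves, favoring variants active in both sera. Evidence linking these to protection is limited, so test the parent in mice at equal and threefold doses.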